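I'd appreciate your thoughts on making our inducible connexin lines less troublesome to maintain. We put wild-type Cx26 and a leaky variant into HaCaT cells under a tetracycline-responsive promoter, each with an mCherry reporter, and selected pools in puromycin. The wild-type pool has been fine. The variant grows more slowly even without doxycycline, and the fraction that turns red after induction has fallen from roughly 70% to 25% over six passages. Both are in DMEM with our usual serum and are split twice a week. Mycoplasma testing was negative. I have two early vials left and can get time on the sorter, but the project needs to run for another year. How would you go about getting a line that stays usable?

I'd go back to an early vial, switch to tetracycline-free serum and derive clones. Most likely, basal expression of the leaky variant is selecting for cells that have silenced or lost it. Puromycin won't prevent that, since resistance can outlast inducibility.

Thaw one vial into the new serum and freeze several more as soon as possible. Sort uninduced, mCherry-negative single cells into three or four 96-well plates with 30–50% filtered conditioned medium. Duplicate the clones and test one copy with doxycycline, trying 10–1,000 ng/mL for 24 hours, so your stocks are never induced.

Keep three clones that grow normally and induce uniformly. Confirm Cx26 protein and dye uptake, because the healthiest may have lost channel function. Clone the wild type alongside and match expression levels. Allow six to eight weeks.

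Bank about ten master and twenty working vials per clone. Thaw afresh every six passages or so, or sooner if the red fraction slips.

If you need cells sooner, induce briefly, sort the red population and wash out the doxycycline, though that pool will probably drift again. If even the clones deteriorate, rebuild with a tighter system such as Tet-On 3G, using a transposon vector.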